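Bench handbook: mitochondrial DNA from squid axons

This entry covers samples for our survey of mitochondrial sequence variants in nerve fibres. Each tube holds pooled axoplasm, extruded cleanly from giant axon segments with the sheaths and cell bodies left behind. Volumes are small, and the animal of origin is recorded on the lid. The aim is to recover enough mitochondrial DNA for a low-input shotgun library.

1. **Confirm that the tube contains extruded axoplasm.** The source decides how many spins are needed. Homogenates of nucleated tissue, such as moth thorax, can hold much nuclear DNA even after clearing, and benefit from a tuned intermediate spin to dispose of it. Here the neuronal nuclei stayed in the cell bodies and the glial nuclei stayed in the sheath, so the ordinary two spins are correct.

2. **Disperse the sample thoroughly but gently in cold, isotonic isolation buffer.** This frees mitochondria from the axoplasmic gel without bursting them.

3. **Centrifuge at 1,000 × g for 10 minutes at 4 °C and retain the liquid.** This takes out any remaining clumps.

4. **Take that liquid directly to 13,000 × g for 10 minutes at 4 °C.** The mitochondria collect in the pellet. Throwing away a 6,000 × g pellet beforehand would sacrifice scarce material with no nuclear DNA to eliminate.

5. **Extract the pellet and measure the DNA by fluorometry.** Yield is the main constraint, so check it against the library kit's minimum.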